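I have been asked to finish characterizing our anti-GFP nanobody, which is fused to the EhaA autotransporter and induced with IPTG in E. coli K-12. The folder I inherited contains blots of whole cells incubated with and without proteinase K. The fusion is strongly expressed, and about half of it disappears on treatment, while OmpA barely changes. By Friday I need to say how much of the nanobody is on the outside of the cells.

The usual reading would be that OmpA survived, so the cells were intact, so half the nanobody is outside. The weak link is "intact". An overexpressed fusion with folded cargo can destabilize the envelope and admit the protease. OmpA, perhaps because it is anchored, can stay around 90% intact while a soluble periplasmic protein drops by nearly half. My entire signal could be digestion inside the cell. For now, exposure is undetermined.

Above all, I need a soluble periplasmic marker in the cells making this fusion. Empty-vector cells would miss any damage it causes.

1. I will split replicate induced cultures into mock and treated portions, digest with 100 µg/ml proteinase K for 30 minutes at 37 °C, and stop with PMSF.
2. I will blot those same samples for the fusion, OmpA and SurA.
3. I will divide treated by mock to get the fraction remaining, F for the fusion and S for SurA.
4. If F matches S within replicate variation, I will write "exposure not demonstrated". Only F clearly below S supports display.
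5. In that case, 1 − F/S gives me a rough exposed fraction. It is unvalidated and assumes that internal fusion and SurA are lost equally. If S is low, I will stay qualitative and see whether weaker induction or 60 minutes of digestion on ice preserves SurA.
6. I will confirm by immunofluorescence on unpermeabilized cells, alongside displayed and periplasmic controls, remembering that a hidden epitope can also give a negative.
7. I will look for elongated cells by phase contrast, since growth curves can miss stress.

I could also underestimate export if the nanobody resists digestion or is shed, and shedding would mean checking the medium. Friday's answer depends on whether the fusion falls further than SurA, so my first task is to find that antibody.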